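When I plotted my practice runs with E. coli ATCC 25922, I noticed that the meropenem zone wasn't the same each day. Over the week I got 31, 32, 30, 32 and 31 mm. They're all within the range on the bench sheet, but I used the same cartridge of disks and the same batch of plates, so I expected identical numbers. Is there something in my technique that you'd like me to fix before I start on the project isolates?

No, there's nothing to fix. A spread of 30 to 32 mm is very good repeatability. Even with the same disks and plates, small differences in inoculum, swabbing and reading the edge will move a zone by a millimetre or two.

Go ahead with the project isolates, keeping the same routine: a 0.5 McFarland suspension from fresh overnight colonies, swabbed within 15 minutes, disks on within another 15, and plates incubating within 15 more. Let the cartridge reach room temperature before opening its container, because moisture degrades meropenem.

Run the control with each batch and keep plotting it. Come and find me if a zone falls out of range or the readings drift steadily one way.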